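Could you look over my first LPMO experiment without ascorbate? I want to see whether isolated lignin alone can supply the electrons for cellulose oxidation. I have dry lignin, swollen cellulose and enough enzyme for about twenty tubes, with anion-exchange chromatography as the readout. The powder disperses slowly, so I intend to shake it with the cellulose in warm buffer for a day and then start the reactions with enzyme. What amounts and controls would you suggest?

Drop the day of premixing, and put the enzyme in as soon as the lignin and cellulose meet the buffer. Dissolved phenolics probably ferry the electrons, which makes steeping sound useful, but that warm wait can cost you product even in a tube you never drain. Don't soak and rinse the powder either, as the leftover solid barely supports activity.

Weigh dry portions to give 10 mg/mL. In one sitting, add pH 5 buffer, cellulose to 2% w/v and LPMO at 25 mg per gram of cellulose, working at the same pace for every tube. Shake the complete suspensions for 24 hours at 50 °C if your enzyme tolerates it.

Run one blank without enzyme, another without donor and a reference with 1 mM ascorbate, which should outperform lignin.

Support for this timing is slim and other labs report mixed outcomes, so spend a few tubes checking it. Give premixed and fresh replicates equal time with enzyme, then divide their blank-corrected oxidized peak areas, premixed over fresh. Keep premixing only if you get roughly one or more.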